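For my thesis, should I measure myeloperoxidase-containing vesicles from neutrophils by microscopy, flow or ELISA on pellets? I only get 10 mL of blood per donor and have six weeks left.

I'd use ELISA on washed pellets. With six weeks left, it needs the least development and lets you freeze samples and run donors together. It measures vesicle-associated myeloperoxidase (MPO), though, rather than vesicle numbers.

- Expect roughly 10 to 25 million neutrophils per donor. Isolate them promptly and use 2 to 5 million per condition, comparing vehicle with 1 µM fMLP for 20 to 30 minutes at 37 °C in HBSS with calcium and magnesium.
- Clear at 300 g for 10 minutes and 2,000 g for 15, then pellet at 20,000 g for 30 minutes at 4 °C. Wash once and store at −80 °C.
- Lyse in kit-compatible detergent, such as 0.5% Triton, match it in the standards, and report MPO per million cells.
- Assay the final wash and an unlysed aliquot too. These show soluble carryover and whether lysis reveals enclosed MPO. DNase before pelleting reduces contamination from extracellular traps.

Flow is better if you need the percentage of positive vesicles and someone already runs a calibrated small-particle assay. Microscopy is best kept for a supporting figure.

Spend week one testing lysate dilutions from two donors, collect for three weeks, and reserve two for assays and repeats. If the signal is weak, drop conditions and lyse in a smaller volume.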